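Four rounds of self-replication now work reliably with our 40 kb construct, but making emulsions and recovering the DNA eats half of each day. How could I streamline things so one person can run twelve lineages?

If yours is an oriC circle copied by E. coli proteins, you may not need emulsions for short series. Dextran suppresses the smaller circles that droplets guard against, probably by limiting breakage and religation. Dialyze 10 µl reactions with 50 pM intact template against 150 µl of feeding buffer across a 6 to 8 kDa membrane, with 8% (w/v) dextran 200,000 on both sides. Shake for nine hours at 37 °C, then dilute straight into fresh mix by the fold amplification. Protection is uncertain beyond about five rounds, and you still need droplets to select for better variants.

If you keep emulsions, stop purifying DNA between rounds. Spin down the droplets, remove the oil, break the emulsion, and dilute the aqueous phase straight into fresh mix. At tenfold dilution or more, carryover is often tolerable. Freeze the remainder and batch the cleanups, qPCR and gels weekly.

Then make all twelve emulsions at once, using one master mix and capped tubes on a multi-tube vortexer. Fluorinated oil with about 2% fluorosurfactant makes recovery especially quick. Try 20 µl of reaction with 100 µl of oil, and break it with 20% perfluorooctanol in the same oil and a brief spin. The aqueous layer sits on top, ready for a multichannel pipette. Avoid carrying over the lower phase.

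With your current oil, try diluting the old emulsion into fresh emulsion and mixing to fuse and redivide the droplets. This removes recovery altogether, but may let deletion products spread.

Before any switch, run two lineages beside your current method for four rounds, comparing amplification, smaller bands, digest pattern and any change in droplet size. Vigorous mixing can shear 40 kb DNA. If yield fades with direct transfer, add a magnetic bead cleanup in a plate.

Carry a no-template lineage throughout to catch cross-contamination. Once it's routine, I'd expect one to two hours of handling a day.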